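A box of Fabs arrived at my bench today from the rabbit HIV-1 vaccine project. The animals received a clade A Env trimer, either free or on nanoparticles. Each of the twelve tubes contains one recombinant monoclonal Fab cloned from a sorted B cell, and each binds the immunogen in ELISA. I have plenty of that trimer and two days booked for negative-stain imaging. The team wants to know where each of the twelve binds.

My first thought is whether the immunogen is enough as a probe. With serum Fabs, it can give an incomplete list. Minor antibodies, often against conserved gp41 sites, may appear only on a related trimer, possibly because the dominant strain-specific binders fall away. For an inventory of each rabbit's responses, I would use both trimers and merge the maps.

These tubes each hold a single clone, though. There is no minor population to overlook and no competing antibody in the mixture. Every clone is also known to bind the protein I have. A second strain might simply lose that binding, so I'll use the matched trimer as usual.

1. I'll check the unbound trimer on a grid to confirm that it is intact and native-like.
2. I'll incubate each Fab with its own 15 µg aliquot of trimer, using a severalfold molar excess over binding sites. I won't need the large Fab input used for serum, where most molecules are irrelevant to Env.
3. I'll remove free Fab by size exclusion, apply the complexes to glow-discharged carbon grids and stain them.
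4. I'll collect enough particles to cover a range of views, then inspect the 2D classes for bound Fabs and broken trimers.
5. I'll reconstruct each complex in 3D, dock a trimer model and assign the footprint by comparison with known antibodies.
6. If occupancy is poor, I'll raise the Fab concentration. If a clone breaks up the trimer, I'll shorten the incubation. Any ambiguous footprint will get a competition assay.

My report will give one epitope region per resolved clone, at the coarse resolution that stain allows. It will describe these twelve antibodies without claiming to cover everything the rabbits made. I can set up the complexes this afternoon.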